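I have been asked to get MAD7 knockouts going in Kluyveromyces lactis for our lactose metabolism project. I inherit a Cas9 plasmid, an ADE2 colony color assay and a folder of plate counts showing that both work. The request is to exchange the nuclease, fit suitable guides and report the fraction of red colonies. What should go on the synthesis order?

I shouldn't carry over the SV40 nuclear localization signal unexamined. In Komagataella phaffii, replacing it with the host's Set7 signal can improve human-codon MAD7 roughly tenfold, whereas host codon optimization can wipe out editing and reduce transformant numbers. That evidence is narrow, and a native signal may lose in my yeast. Because signal and coding sequence interact, I'll order several MAD7 genes and pair each with C-terminal SV40, Set7 and a K. lactis candidate. Holding guide and promoter constant, I'll record red fractions and colony totals, then retest the winner at other genes.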